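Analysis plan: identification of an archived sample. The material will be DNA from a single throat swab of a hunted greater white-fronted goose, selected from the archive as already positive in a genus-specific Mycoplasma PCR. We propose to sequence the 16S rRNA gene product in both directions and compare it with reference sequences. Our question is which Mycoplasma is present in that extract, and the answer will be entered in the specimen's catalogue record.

Sample suitability. The sampling site becomes a problem when throat swabs are used to count carriers or to declare geese clear. In apparently healthy white-fronted geese sampled after hunting, the throat misses nearly all the carriers detected at the cloaca, so such a survey would require cloacal swabs. This project starts from a positive extract and asks only what is in it. It interprets no negative swabs and estimates no frequency, so the throat sample is sufficient.

Procedure:

1. Confirm the sample's identity against the archive record, and check that the controls in the original PCR run were valid.

2. Amplify an aliquot with the same genus-specific primers, alongside a positive control and a no-template control. Retain the remaining extract in case a repeat is needed.

3. Check on a gel for a single band of the expected size. Purify the product and submit it for Sanger sequencing with each primer.

4. Inspect both chromatograms, trim the primers and poor-quality ends, and assemble a consensus. If overlapping peaks persist on repetition, clone the product and sequence several clones to resolve a possible mixture.

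5. Compare the consensus with curated reference sequences, giving preference to type strains. Record the percentage identity, alignment coverage and closest alternative matches. Also compare it with the positive control to check for carryover.

6. Align the sequence with its nearest relatives and build a phylogenetic tree. Assign a species name only if the fragment clearly separates that species from its neighbours. Otherwise, give the narrowest group that the sequence supports.

7. Deposit the consensus and chromatograms with the host species, collection details and swab site, describing the result as the organism identified in this throat sample.

We will proceed with sequencing the archived throat extract, with no additional sampling.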